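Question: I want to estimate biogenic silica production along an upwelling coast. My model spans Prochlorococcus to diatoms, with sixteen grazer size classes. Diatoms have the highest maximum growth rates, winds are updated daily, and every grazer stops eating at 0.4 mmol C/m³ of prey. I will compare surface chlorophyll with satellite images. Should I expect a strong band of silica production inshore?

Best answer: Notice that one stopping point serves consumers of widely different sizes. A rule like that sounds neutral, but sheltering all competitors alike tends to favour those that manage on the least nutrient, whatever their rivals' top speed.

In your setup, the tiniest cells probably get too much relief from their grazers and hold on to nutrients that diatoms would otherwise use. Expect believable chlorophyll, but quite possibly cyanobacteria leading even inshore, with diatoms last. Your silica band would be too faint, and the satellite comparison wouldn't warn you.

Fast growth and upwelling don't guarantee diatoms under a shared refuge. What can give them the coast, on evidence limited to one model and region, is a threshold that grows with the grazer. Use T = 0.012·V^0.27 mmol C/m³, for grazer volume V in µm³, and let each grazer feed only on the preference-weighted prey total above T. Also run 0.025, which favours larger plankton, and your present cutoff, with everything else fixed. Check all three against cross-shore diatom biomass and seasonal succession before calculating silica production.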